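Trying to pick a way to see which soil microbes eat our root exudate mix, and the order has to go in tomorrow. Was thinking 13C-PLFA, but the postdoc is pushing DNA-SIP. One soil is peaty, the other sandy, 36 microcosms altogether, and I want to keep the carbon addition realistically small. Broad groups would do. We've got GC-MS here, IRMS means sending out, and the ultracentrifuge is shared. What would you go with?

I'd go with 13C-PLFA and send the samples out for GC-C-IRMS. It resolves broad groups and detects small additions, whereas DNA-SIP needs heavily labelled DNA and many ultracentrifuge runs. Choose DNA-SIP only if you need taxon names and can add much more carbon. Your GC-MS can identify the peaks, but will probably miss such low enrichment.

1. Order the exudate components uniformly labelled at 98 to 99 atom% 13C, plus silica SPE columns, a 19:0 phosphatidylcholine internal standard and a bacterial FAME mix.
2. Start at about 20 to 50 µg carbon per gram of dry soil, diluted to 10 to 20 atom% with unlabelled mix. Match the soils by percentage of water-holding capacity.
3. Include controls given unlabelled mix for each soil. Two soils, two label treatments, three harvests and three replicates would fit your 36.
4. Harvest at roughly 6, 24 and 72 hours, since later samples increasingly reflect cross-feeding.
5. Freeze-dry, then extract about 0.5 to 1 g of peat or 5 to 10 g of sand. Try spare peat first, as it can overload the columns.

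The peat probably holds more PLFA per gram, so the same incorporation would give lower enrichment. Compare soils and groups by multiplying each PLFA's excess 13C fraction by its carbon content, provided the excess is clearly above the scatter in your controls.

Ask the facility now about their enrichment limit, and send some of your methylation methanol so they can correct for the added carbon. Keep a few grams of each sample at −80 °C for later DNA work.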